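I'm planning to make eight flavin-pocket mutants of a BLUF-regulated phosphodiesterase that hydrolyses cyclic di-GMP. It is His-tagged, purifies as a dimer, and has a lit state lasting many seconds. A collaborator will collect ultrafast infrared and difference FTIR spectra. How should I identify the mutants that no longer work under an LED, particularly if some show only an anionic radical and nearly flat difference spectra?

Notice that your protein remembers a photon for a long time, and that the spectra report only what one pulse does or what illumination adds. Whenever a state drains slowly, a trickle into it can keep it well filled. And whatever was there beforehand disappears when you subtract the baseline.

A mutant could therefore look stalled to the laser yet accumulate under your LED, while a fraction active in darkness could flatten its FTIR. You would then call a residue essential when the enzyme manages without it.

In a BLUF cyclase, that pair of negative spectra can accompany nearly normal kcat/KM, probably through these two effects. The evidence is slim, and for your phosphodiesterase it is only a suspicion, which direct assays should settle.

Incubate all eight and wild type with substrate, in darkness and with the LED on throughout. Quench at several times and measure product by HPLC. Vary the substrate to obtain kcat and KM, and compare absolute dark rates, because fold activation alone would undersell a pre-activated mutant. Add visible spectra under the same LED, since a partial flavin red shift appears to follow activity in the cyclase. Label a mutant inactive only when it fails to make product.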